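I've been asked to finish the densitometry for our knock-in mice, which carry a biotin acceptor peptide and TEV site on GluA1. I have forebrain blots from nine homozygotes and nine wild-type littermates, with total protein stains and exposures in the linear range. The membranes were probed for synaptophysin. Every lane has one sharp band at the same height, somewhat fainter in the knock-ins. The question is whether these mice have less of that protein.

A small tag can smear the band of the protein carrying it and mimic a drop in abundance. If I were measuring GluA1, I would run both genotypes with and without TEV and trust the cleaved lanes. But synaptophysin is untagged in both groups, so I am already comparing the same molecule, and digestion would add nothing.

I'll normalize each band to total protein, divide the knock-in mean by the wild-type mean, and report that as relative synaptophysin abundance, with a confidence interval across mice.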